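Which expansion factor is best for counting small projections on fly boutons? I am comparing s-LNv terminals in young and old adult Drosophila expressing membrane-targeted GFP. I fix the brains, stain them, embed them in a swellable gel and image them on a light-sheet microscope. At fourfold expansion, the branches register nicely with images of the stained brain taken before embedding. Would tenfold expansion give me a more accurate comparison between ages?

More expansion will not help with the largest error, which occurs before you make the gel. Fixation removes the numerous slender filopodia found on these boutons in life while sparing the overall branch pattern. Your registration compares two already fixed states, so it cannot reveal this.

Take your counts from fresh, unfixed brains instead. Gently dissect one at a time in saline, settle it on poly-lysine-coated glass with the posterior surface facing a water-immersion lens, and record the GFP directly in quick, low-power confocal stacks. About 15 minutes from dissection to completion is a reasonable starting limit. Shorten it if repeated pilot stacks show swelling, beading or changing counts sooner.

Interleave young and old flies at the same circadian time. Hold the reporter, its dosage and the temperature constant, as these may alter terminal remodelling. Score coded images for filopodia per bouton and per terminal, then compare ages using one value per brain.

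Do not assume both ages lose the same fraction. Testing that requires a fixed-to-live count ratio from the same terminals at each age.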